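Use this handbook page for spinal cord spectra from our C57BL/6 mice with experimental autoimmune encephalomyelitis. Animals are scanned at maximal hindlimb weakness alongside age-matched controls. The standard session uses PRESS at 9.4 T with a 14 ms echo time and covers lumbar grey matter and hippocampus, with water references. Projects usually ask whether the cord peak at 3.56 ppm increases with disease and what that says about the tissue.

1. Load a sequence-matched basis containing glycine as well as myo-inositol. This matters most, because glycine appears to dominate here and can otherwise be misassigned. Integration cannot separate them.
2. Verify voxel placement and discard spectra with water linewidths above about 28 Hz. Tissue composition alters glycine content, and broadening worsens overlap.
3. Set the upper fitting limit to 4.2 ppm, since a true myo-inositol rise also shows at 4.06 ppm.
4. Run a second fit without glycine. If the assignment is right, residuals at 3.45–3.65 ppm should clearly worsen in cord but barely change in hippocampus.
5. Count animals per group with Cramér-Rao bounds within about 15%. When few pass for myo-inositol, enter "undetermined", because it could still have risen.
6. Scan phantoms and a few mice near 30 ms echo time, which suppresses myo-inositol more than glycine. The supporting evidence is limited, so confirm it locally.
7. Check creatine against water, because a shifting denominator distorts ratios.
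8. Describe increased glycine as altered amino acid metabolism accompanying inflammation. Request glial staining before claiming gliosis, which this peak cannot establish.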